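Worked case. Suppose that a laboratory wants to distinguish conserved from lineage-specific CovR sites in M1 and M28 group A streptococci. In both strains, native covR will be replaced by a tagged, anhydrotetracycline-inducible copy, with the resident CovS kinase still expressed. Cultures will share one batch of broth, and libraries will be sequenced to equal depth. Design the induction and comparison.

Competition from untagged CovR can be dismissed, because the native gene will be gone. The harder matter is that the experimenter controls synthesis, whereas binding also depends on what happens to the protein afterwards. Any strain difference in that later step can masquerade as a difference in targets.

Here the step is phosphorylation, which may differ some fivefold at equal CovR abundance. Lower phosphorylation can weaken promoter peaks yet add peaks elsewhere, so both lineages could seem to have private sites that are really conserved. Because results conflict between laboratories, the design should test this possibility.

Induce each strain at both 50 and 200 ng/ml, verifying that protein rises. Determine the phosphorylated fraction in each condition by Phos-tag electrophoresis of chilled, unboiled extracts. Perform replicated ChIP-seq with untagged and uninduced controls, requiring enrichment above four and an irreproducible discovery rate below 0.05 throughout. A site is conserved if it passes in each strain at either dose.

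For the remainder, compare individual enrichments, with promoter and non-promoter sites analysed apart, and draw no inference about activity from peak numbers. Revisit missing sites at a relaxed threshold, and weigh the measured phosphorylation before assigning any to one lineage.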